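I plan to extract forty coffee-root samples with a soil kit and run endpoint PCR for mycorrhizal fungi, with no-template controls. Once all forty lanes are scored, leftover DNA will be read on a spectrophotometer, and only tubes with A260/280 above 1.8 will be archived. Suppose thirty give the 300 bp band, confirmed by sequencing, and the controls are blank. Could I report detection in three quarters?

Best answer: A fixed purity cutoff catches the eye, because a standard drawn from typical good samples can exclude unusual good ones and depress a count. To do that, though, it must act before they are tested.

Placed ahead of PCR, yours would do harm. Coffee-root kit extracts can amplify with A260/280 near 1.1 and A260/230 near 0.3, while slightly cleaner-looking CTAB extracts can fail.

But your readings come after every lane is scored. They determine what goes in the freezer and cannot change your numerator or denominator. Run the plan as written, and report detection in thirty of forty samples.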